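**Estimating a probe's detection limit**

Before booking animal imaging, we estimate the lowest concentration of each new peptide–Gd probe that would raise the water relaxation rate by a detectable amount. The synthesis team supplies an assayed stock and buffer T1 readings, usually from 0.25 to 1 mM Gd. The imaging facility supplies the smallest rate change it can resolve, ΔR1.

Relaxivity can rise with concentration when peptide conjugates self-associate, so a slope from concentrated samples may make detection look about twice as easy as it is.

1. Measure 0.02–2.5 mM Gd at the imaging field and temperature, because narrow ranges hide curvature.
2. Repeat blanks and dilute samples, because their difference is small.
3. Calculate each sample's r1 = [1/T1 − 1/T1(buffer)]/c, using seconds and mM, because only some probes stay constant.
4. Divide ΔR1 by the dilute r1, because detection limits concern low concentrations. Use the overall slope only if r1 is constant.
5. Label the estimate provisional, because binding and tissue alter relaxivity.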